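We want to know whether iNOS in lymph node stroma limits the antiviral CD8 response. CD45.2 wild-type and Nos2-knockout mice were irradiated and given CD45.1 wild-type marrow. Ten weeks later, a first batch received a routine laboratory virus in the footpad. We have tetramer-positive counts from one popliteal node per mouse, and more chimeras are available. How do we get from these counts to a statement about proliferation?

First establish that each kind of chimera enlarges its nodes relative to its own uninfected controls, and compare it with unirradiated mice. The reason follows from how a count arises. Roughly,

specific cells = precursors recruited × expansion per precursor × fraction surviving and remaining.

The knockout-to-wild-type ratio therefore measures expansion only when the other factors match. Inflamed nodes gather precursors by trapping circulating lymphocytes, and irradiated iNOS-deficient hosts can lose this ability although intact knockouts retain it. If recruitment falls more than expansion rises, the apparent effect reverses. Bystander lymphocytes are also trapped but divide little, so they reveal the recruitment term. This leads to five steps.

1. Run both chimeras beside unirradiated mice of both genotypes, with infected and uninfected animals throughout. Ideally, give both hosts knockout marrow too. Knockout-into-knockout animals show whether the intact phenotype survives transplantation.
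2. Limit the exit term by piloting a harvest before effectors leave. Sample blood and spleen later.
3. Take the same nodes from every mouse. Record total cells, bystanders, and specific cell number and frequency.
4. For each group, calculate S = infected geometric mean count / uninfected geometric mean count, for total cells and then bystanders. S near one, while controls swell, means trapping failed. Fit log(count) ~ group × infection, and use the interaction and its confidence interval to compare swelling.
5. Read specific counts as expansion only if S is comparable. A rise in knockout hosts matching that in intact knockouts supports suppression by radioresistant cells, including some leukocytes.

If trapping fails, report the stromal role as unresolved. Dividing by total cells cannot equalize priming conditions. Consider conditional deletion without irradiation, which needs its own validation, or coculture with fixed cell numbers, which may overstate suppression.

Evidence for the defect is thin and its mechanism untested, so measure S yourself. Even chimeras that swell normally may differ from intact mice.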